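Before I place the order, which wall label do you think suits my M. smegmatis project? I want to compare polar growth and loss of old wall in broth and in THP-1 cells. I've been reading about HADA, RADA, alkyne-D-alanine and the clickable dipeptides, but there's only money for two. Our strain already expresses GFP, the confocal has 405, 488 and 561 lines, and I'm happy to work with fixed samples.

I'd buy RADA and HADA. They fit your 561 and 405 lines, leave 488 for GFP, and let you distinguish old wall from new in the same cell without paying for click reagents. Use RADA for the old wall, since it is more photostable and easier to quantify against macrophage background, and HADA for the final pulse.

In broth, start with RADA at 25 to 100 µM for one or two generations, roughly three to six hours. Wash three times in warm medium containing Tween, chase for 0, 1.5, 3 and 6 hours, and add 250 to 500 µM HADA for the last 10 to 15 minutes before fixing. For THP-1 cells, prelabel with RADA and wash before infection, so that free dye cannot linger in the host. Try a 30 minute HADA pulse there, and add a 24 hour sample because growth will be slower.

HADA is the weaker partner inside macrophages, as it bleaches quickly and competes with autofluorescence. Focus using GFP and capture HADA first. Even if it disappoints, the length of GFP-positive pole lacking RADA gives you polar growth. Measure old label as total RADA across a cell and its descendants, so that division doesn't masquerade as loss, and include unlabelled infections for background.

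Both dyes enter mycobacterial wall largely through L,D-transpeptidase exchange, so they report remodelling as well as growth. If you specifically need new precursor incorporation, or HADA proves too dim, the better partner for RADA is the alkyne dipeptide EDA-DA. That requires click reagents and, with these channels occupied, a 405-excited azide. Copper can also dim GFP. I'd skip alkyne-D-alanine because its incorporation route is less clear-cut.

When the dyes arrive, freeze small DMSO aliquots in the dark and check that your labelling doses leave doubling time unchanged.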